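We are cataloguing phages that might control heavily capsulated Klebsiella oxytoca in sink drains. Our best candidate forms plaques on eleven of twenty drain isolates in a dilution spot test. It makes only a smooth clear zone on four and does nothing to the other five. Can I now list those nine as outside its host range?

Not yet, because phages can multiply in broth without plaquing or reducing turbidity. This occurs in Acinetobacter baumannii, but needs checking in your species. Grow each of the nine in triplicate with about 10^4 PFU/ml for three days, transferring 1:100 daily. Then titre filtered samples on an isolate where the phage does plaque. Include phage-only, bacteria-only and known-host controls. Two transfers leave about 1 PFU/ml of input, so readily detectable phage with clean controls shows replication. Record "no infection detected" only if it disappears while thriving on the known host.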